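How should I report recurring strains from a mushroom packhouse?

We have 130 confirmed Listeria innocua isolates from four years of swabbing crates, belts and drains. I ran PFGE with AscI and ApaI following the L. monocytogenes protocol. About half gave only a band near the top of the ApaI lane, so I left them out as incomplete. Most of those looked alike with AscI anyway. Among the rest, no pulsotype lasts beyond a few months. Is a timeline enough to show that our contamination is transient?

The isolates you left out look alike with AscI. Random bench failures would be scattered among types, whereas yours appear to follow a clone. Some L. innocua clones cannot be typed with ApaI, and demanding two profiles erases them completely. You may have set aside the packhouse's main resident, so rebuild the analysis before calling anything transient.

1. Bring back every isolate with a readable AscI pattern. This matters most. Cluster those patterns alone with Dice similarity, UPGMA and 1.5% position tolerance, and group the indistinguishable ones.
2. Make a fresh plug for each ApaI failure and try once more, including an isolate you know ApaI cuts. Your XbaI-digested ladder says nothing about ApaI activity. A failed control means the run needs fixing, and failure with both enzymes points to the plug.
3. If the control is fine and the same plug cuts with AscI, score a second failure as "ApaI non-typeable". Keep the isolate and stop rerunning it.
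4. Name pulsotypes by AscI pattern together with ApaI pattern or non-typeable status. Use a different code for "not tested", and confirm that your software retains entries without ApaI bands. Where typeable and non-typeable isolates share an AscI pattern, flag them as possibly related.
5. Send representatives from different dates and locations for MLST or genome sequencing, because failing alike does not make them identical. Matching sequence types are supportive but can be coarser than AscI. Genomes resolve more.
6. Fix a persistence threshold, such as recurrence over six months or longer, before redrawing the timeline. Mark calls based on one enzyme. Returning crates could also reintroduce a strain repeatedly.

Finally, count failures by AscI type and by run to see which they follow. Compare your persistent types with an AscI-only list and account for each disappearance.

The evidence behind this comes from a small number of dairies, so report your own failure rate. Methylation might explain the blocked digestion, but that is untested.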